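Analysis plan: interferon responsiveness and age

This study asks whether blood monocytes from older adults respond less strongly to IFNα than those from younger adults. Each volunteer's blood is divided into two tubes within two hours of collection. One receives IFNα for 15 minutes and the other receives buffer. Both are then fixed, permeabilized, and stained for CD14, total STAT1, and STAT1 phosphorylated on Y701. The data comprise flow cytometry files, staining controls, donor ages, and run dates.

Each donor's stimulated tube will be compared with that donor's own buffer tube. After gating single CD14-positive cells and correcting for staining background, we will divide median phospho-Y701 fluorescence by median total STAT1 fluorescence. Fold induction will be the IFNα ratio divided by the buffer ratio. We will compare log fold induction between age groups, adjusting for run date, and report resting and stimulated ratios separately. If resting signals are too low to quantify, stimulated ratios will be the outcome.

We considered whether the readout needs additional validation. Transiently overexpressed STAT1 can be phosphorylated independently of the type I interferon receptor, which compresses induction and can conceal poor responders. The effect is sparsely documented and varies between laboratories for unknown reasons, so transfection assays warrant untreated and receptor-knockout controls.

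Freshly drawn monocytes contain only the donor's own STAT1, so that cause is absent. No knockout arm or expression titration is planned. Induction will be interpreted as the response to IFNα, and any reproducible elevation at rest will be reported as a donor characteristic.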